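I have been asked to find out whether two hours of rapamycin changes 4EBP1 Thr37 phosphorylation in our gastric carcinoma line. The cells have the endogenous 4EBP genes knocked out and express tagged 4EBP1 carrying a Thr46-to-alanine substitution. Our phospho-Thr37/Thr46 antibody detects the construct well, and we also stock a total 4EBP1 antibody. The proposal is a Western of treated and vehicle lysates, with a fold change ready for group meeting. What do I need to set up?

A hasty figure would copy the name off the antibody tube and claim to show Thr37/Thr46 phosphorylation. Mine will show Thr37 alone, and that also settles which assay I need.

With wild-type 4EBP1, this kind of antibody binds molecules carrying either one or both phosphates. In gastric carcinoma cells, a high rapamycin dose raises the single form and lowers the double form, so the band pools opposing changes. Separating those takes peptide capture and mass spectrometry against isotope-labelled partners.

But position 46 in my cells is alanine, which cannot be phosphorylated, and there is no endogenous protein to supply the double form. The only state of this pair that the antibody can detect is phosphorylated Thr37. That is exactly what I was asked to measure, so the ordinary blot does the job.

1. I will seed matched dishes for three independent experiments and treat them while they are still subconfluent, giving rapamycin or an equal volume of vehicle for two hours.
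2. I will rinse with cold PBS, lyse on ice with protease and phosphatase inhibitors, clear the lysates and measure protein.
3. I will run equal amounts by SDS-PAGE, keeping each treated sample beside its control, then transfer and block.
4. I will probe for phosphorylated and total 4EBP1, add the secondary antibodies and image within the linear range.
5. I will subtract background and divide the phospho signal by the total signal in each lane.
6. I will divide each treated value by its matched vehicle value and summarise the three fold changes with their spread.

A value below one means less Thr37 phosphorylation per unit of protein, and a value near one means little change at that residue. I will seed the dishes today, run the Western as proposed and label the axis "pThr37/total 4EBP1, relative to vehicle".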